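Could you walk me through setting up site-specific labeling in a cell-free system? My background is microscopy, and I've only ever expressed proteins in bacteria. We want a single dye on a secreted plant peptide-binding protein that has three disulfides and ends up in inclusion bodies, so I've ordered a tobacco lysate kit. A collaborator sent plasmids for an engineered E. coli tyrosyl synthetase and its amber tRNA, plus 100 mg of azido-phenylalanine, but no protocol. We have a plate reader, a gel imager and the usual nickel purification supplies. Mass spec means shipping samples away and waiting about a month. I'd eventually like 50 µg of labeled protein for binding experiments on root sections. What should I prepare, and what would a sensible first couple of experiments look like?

I'd express the protein into the lysate's microsomes, where disulfides can form, incorporate azido-Phe at an amber (TAG) codon, and attach a DBCO dye by copper-free click chemistry. First, check that the ordinary protein folds.

Clone it into the kit's microsomal vector, replacing its signal peptide with the vector's. Add a C-terminal His tag, so only full-length product purifies, and end with TAA. Make three single TAG variants at surface positions away from cysteines, glycosylation sites and the binding pocket, plus an amber-GFP control.

Ask your collaborator for maps and confirmation that the synthetase accepts azido-Phe, since the plasmids may not work directly in lysate. I'd purify His-tagged synthetase from E. coli, cleaving its tag so it won't copurify later, and make the tRNA by T7 transcription. Dissolve azido-Phe at 50 to 100 mM in dilute NaOH and freeze it in the dark. Avoid DTT and TCEP, which damage azides and disulfides.

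For the first experiment, run 50 µL reactions at about 25 °C for 24 to 48 hours, shaking as the kit directs. Express your ordinary protein, pellet the microsomes, release it with 0.5 to 1% dodecyl maltoside, then purify it and test peptide binding. Alongside, compare normal GFP with amber-GFP, starting around 1 mM azido-Phe, 3 µM synthetase and 5 µM tRNA, and omitting each in turn. The no-synthetase well may still glow, probably because tobacco enzymes can load azido-Phe onto this tRNA, so only signal above that well shows your enzyme is working. That background is fine for labeling, provided the azide goes only into your TAG site.

Next, express your three variants and the ordinary protein with and without azido-Phe. Purify, label with 20 to 50 µM sulfonated DBCO dye overnight at 4 °C, and desalt. Far-red dye avoids much root autofluorescence, if your imager can read it. A fluorescent band absent from the ordinary protein and no-azido-Phe controls is enough to proceed without mass spec.

Scale up the best binder from its measured recovery: at 10 µg/mL, you'd need 5 mL of reaction. If that's too costly, secrete it from insect cells and label through a sortase tag. On sections, include competition with excess unlabeled protein.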